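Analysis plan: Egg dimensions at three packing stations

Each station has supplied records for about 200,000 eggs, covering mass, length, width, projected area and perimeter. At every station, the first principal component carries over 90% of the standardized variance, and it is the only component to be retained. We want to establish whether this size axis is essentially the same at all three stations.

These records arise as eggs pass over a scale and under a camera, producing very large tables of tightly correlated measurements.

Comparing separately fitted PCAs can mislead when each solution absorbs appreciable sampling noise, or when rotating several components leaves shared and local patterns mixed. Identical components may then fall below .95 congruence, and sharing is better judged by the fit lost when common loadings are imposed jointly. Here, one dominant component is estimated from 200,000 eggs per station. Its sampling error is negligible, and there is nothing to rotate. We will therefore use the ordinary comparison.

We will standardize within stations, run a PCA for each, and orient the first component so that mass loads positively. For each pair of loading vectors a and b, we will calculate Tucker congruence, Σab / √(Σa²·Σb²).

If all three values reach .95, we will describe the size axes as essentially equivalent. A lower value will be treated as a real difference and prompt a check of the eggs and equipment. The loadings will be tabulated alongside the coefficients.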